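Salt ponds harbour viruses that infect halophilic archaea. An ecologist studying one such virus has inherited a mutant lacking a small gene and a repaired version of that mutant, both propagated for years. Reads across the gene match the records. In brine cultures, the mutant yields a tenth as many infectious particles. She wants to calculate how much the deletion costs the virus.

Each stock carries its designed allele plus whatever propagation and plaque picking have fixed. Assuming effects add on a log scale, the measured difference = deletion effect + unshared background effect + noise. Replication shrinks only the noise. Local reads say nothing about the background term, which can contain a dozen or more altered proteins. The measurement therefore isolates the deletion only once that term is excluded. So sequence both assayed stocks in full, align them to one reference and compare variants. If they match outside the gene, assign the tenfold cost to the deletion. Otherwise, rebuild from one clone, resequence and remeasure.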